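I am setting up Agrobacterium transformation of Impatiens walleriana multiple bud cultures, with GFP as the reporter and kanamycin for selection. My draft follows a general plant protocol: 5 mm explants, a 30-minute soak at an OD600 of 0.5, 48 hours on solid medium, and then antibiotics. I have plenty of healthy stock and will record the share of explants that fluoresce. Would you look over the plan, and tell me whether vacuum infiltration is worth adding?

Keep your explants and inoculation, but replace the 48 hours on solid medium with six days on almost dry filter paper. Two days is likely to leave you without any GFP, and even five gives little. At six or seven, expect very roughly 30% of explants to respond.

General protocols stop early because the bacteria would swamp the tissue. Low moisture restrains them on these buds for as long as ten days, so make both changes together.

After soaking, draw off the suspension. Wet the paper in an agar-free 100 mm dish with just 40 µL or so of inoculation medium, add ten explants, and hold at 24°C without light. Inspect for desiccation and bacterial growth. On day six, go straight to bud multiplication medium with kanamycin at 50 mg/L and carbenicillin at 250 mg/L.

This timing has not been widely confirmed, so check three, five, six, seven and nine days with your cultivar and strain, scoring all equally long after inoculation. Consider vacuum only if longer contact fails.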